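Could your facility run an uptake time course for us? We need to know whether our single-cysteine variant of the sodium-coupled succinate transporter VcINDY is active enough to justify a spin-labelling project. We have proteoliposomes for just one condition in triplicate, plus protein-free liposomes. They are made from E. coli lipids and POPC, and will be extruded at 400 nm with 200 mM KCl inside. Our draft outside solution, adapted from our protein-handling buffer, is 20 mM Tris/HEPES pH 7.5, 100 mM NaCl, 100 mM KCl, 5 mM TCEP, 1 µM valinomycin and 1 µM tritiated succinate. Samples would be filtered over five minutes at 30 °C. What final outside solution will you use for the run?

Your draft provides an inward sodium gradient, and its salts balance the 200 mM KCl inside osmotically. With valinomycin, the twofold potassium gradient sets roughly minus 18 mV inside and prevents charge from building up during transport. Micromolar succinate at pH 7.5 is also appropriate for VcINDY, so my first inclination would be to run it as written.

If we did that and a perfectly good variant looked inactive, though, the ingredient I would suspect is TCEP. It is a small molecule with three carboxylate groups, present at 5,000 times the concentration of your substrate, and VcINDY recognises small carboxylates. Even weak binding in the millimolar range could noticeably reduce uptake. That is a risk inferred from its structure, and I don't know that it inhibits. But with only one condition, we couldn't distinguish inhibition from a poor mutant, and protein-free liposomes wouldn't reveal it. If added as the unneutralised hydrochloride, it could also pull down the pH of this modest buffer.

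Would leaving it out endanger the cysteine? A reductant is useful during lengthy purification and storage, but substantial oxidation is unlikely during a five-minute assay of protein already kept reduced. Each subunit has only one cysteine, so a disulfide would also require a suitably placed partner. I see no need for a replacement reductant.

The other possible weaknesses seem minor. A larger potassium gradient might increase uptake, but the sodium gradient should provide ample drive. Your lipids and vesicle size are suitable for filtration, and any flattening by five minutes won't obscure activity if we sample early as well.

We will use 20 mM Tris/HEPES at pH 7.5, 100 mM NaCl, 100 mM KCl, 1 µM valinomycin and 1 µM tritiated succinate, with no TCEP, for both the triplicate and the protein-free liposomes at 30 °C. As the one precaution, please keep TCEP out of the buffer used for loading and extrusion too, so that little carries over. I am confident this gives your variant a fair test, even though I can't say how much the TCEP would have interfered.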